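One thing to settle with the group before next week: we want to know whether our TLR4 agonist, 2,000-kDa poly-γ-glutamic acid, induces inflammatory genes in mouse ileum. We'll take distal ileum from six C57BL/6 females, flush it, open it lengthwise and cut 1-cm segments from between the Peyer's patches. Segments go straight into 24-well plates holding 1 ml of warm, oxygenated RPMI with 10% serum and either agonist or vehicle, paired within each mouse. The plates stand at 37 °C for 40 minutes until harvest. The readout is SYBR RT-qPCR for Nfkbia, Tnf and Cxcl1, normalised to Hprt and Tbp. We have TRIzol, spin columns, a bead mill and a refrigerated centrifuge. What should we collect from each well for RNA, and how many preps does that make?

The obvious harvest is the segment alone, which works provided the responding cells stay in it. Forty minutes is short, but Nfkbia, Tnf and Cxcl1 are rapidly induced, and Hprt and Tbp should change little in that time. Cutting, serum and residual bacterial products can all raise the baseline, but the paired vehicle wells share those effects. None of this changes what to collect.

Loss of cells into the medium could change it, because cultured ileum sheds villi as it deteriorates, and their transcripts would leave with them. What matters is how long the tissue has to come apart. Overnight, that would be a serious concern. These segments go straight into warm, oxygenated medium with serum and stand for only 40 minutes, without the EDTA and shaking normally used to strip epithelium quickly. Some cells will come off the tips and cut edges, but the villi and their underlying immune cells should remain on the segment. A pellet from the medium would add little RNA, while recovering it would add handling to a harvest in which abundant RNases make speed important.

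The question concerns the ileum as a whole, so there is no need to separate its layers. Lifting the tissue out also leaves most of the dissolved polymer behind, and column cleanup should reduce what remains.

Collect the whole segment from each well, drain it briefly and bead mill it immediately in 1 ml of cold TRIzol, then separate the phases and purify on a column. One agonist well and one vehicle well from each of six mice make 12 preps, analysed as six pairs. Confidence in this harvest is high for so short an incubation.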